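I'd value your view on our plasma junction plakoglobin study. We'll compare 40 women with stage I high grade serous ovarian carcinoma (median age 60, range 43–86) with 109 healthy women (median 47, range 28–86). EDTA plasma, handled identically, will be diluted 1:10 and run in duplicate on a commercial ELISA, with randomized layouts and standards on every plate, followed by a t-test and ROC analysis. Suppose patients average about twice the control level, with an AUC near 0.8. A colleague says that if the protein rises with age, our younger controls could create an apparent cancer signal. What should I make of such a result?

I raised age because your patients are about 13 years older, but let me see whether that gap could do enough. To produce the whole difference through a steady trend, plakoglobin would have to double every 13 years or so. Across your controls, aged 28 to 86, that would mean a roughly twentyfold rise in healthy women. That would be extraordinary for a structural junction protein. A more believable drift of 10–20% per decade would give only about a 13–27% difference between your groups.

What about a step at menopause? With a median age of 47, perhaps a third or more of your controls are already postmenopausal, so they would share the rise. The step would have to be enormous to leave the patients averaging double.

The AUC points the same way. A value of 0.8 corresponds to a separation of roughly 1.2 standard deviations, whereas your age gap is probably about one. Even a protein that tracked age perfectly would struggle to do that, and a correlation of 0.3 would supply only about a quarter of it.

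Your controls cover the patients' whole age range, so an age-adjusted estimate is easy to report, and I would expect it to be similar or modestly smaller. With handling and plates balanced too, I would take the result as a real elevation of plasma plakoglobin in stage I disease, with moderately good discrimination from healthy women.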